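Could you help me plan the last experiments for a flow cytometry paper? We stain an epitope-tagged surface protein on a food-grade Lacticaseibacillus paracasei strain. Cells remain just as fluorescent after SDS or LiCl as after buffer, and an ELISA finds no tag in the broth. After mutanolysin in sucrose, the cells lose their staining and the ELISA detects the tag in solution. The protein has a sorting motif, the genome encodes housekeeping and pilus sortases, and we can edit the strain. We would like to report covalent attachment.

Reporting that now would mistake resistance to extraction for a chemical bond. A tightly held or entrapped protein could give all your readings without sortase, whichever instrument detects it.

Your priority is a strain with a disabled sorting motif or with all sortases deleted. Removing just the housekeeping enzyme could leave a pilus sortase doing the job. Use cells lacking the target to set the background.

Process mutant and parent together. Keep the broth, then split the cells among buffer, 0.5% SDS for 90 minutes at 25 °C, 1 M LiCl for an hour at 42 °C, and mutanolysin with 0.5 M sucrose and protease inhibitors. Verify that the washes strip a known non-covalent binder. Run the ELISA on every soluble fraction, with standards in matching buffers, and normalize to optical density times culture volume. Cytometry alone cannot tell you where lost protein went.

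If the mutant sheds more into broth or washes, report motif-dependent or sortase-dependent anchoring, even if its cells stay bright. If it matches the parent, claim only tight association, and examine SDS-boiled purified walls or map the linkage by mass spectrometry. Only chemical analysis shows the bond itself.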